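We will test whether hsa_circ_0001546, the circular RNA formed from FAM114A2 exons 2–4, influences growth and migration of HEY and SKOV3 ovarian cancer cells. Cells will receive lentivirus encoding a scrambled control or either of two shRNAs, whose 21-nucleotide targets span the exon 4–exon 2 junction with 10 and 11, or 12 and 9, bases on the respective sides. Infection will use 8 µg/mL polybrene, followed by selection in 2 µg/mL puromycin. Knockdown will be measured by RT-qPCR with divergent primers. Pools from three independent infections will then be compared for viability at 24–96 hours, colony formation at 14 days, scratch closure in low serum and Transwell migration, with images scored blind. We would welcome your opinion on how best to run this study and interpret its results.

Both halves of each shRNA target also occur in linear FAM114A2 mRNA, which raises the question of whether the hairpins could silence the host gene. In the linear message, however, the end of exon 4 and the start of exon 2 lie far apart, so each guide finds only 9–12 contiguous matching bases at either site. Efficient cleavage by Argonaute 2 requires pairing through the seed, across the cleavage site and several bases beyond. A half-site could support seed pairing, but repression through a single such site is usually weak. Both designs are well centred, so meaningful host knockdown is unlikely, and a primer pair outside exons 2–4 can document this in the same cDNA.

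The study can proceed as designed. Select until uninfected cells have died, allow recovery without puromycin, and assay the pools at matched early passages. Confirm by sequencing that the divergent amplicon crosses the junction, and aim for roughly 70% knockdown or better. Treat the three infections as the replicates, comparing each hairpin with the scrambled control within each line. Keep migration assays to about 24 hours or less so that growth differences contribute little.

Concordant changes with both hairpins in both lines would support a role for the circle. Increased growth or migration would indicate that it normally restrains these behaviours, while decreases would indicate that it promotes them.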